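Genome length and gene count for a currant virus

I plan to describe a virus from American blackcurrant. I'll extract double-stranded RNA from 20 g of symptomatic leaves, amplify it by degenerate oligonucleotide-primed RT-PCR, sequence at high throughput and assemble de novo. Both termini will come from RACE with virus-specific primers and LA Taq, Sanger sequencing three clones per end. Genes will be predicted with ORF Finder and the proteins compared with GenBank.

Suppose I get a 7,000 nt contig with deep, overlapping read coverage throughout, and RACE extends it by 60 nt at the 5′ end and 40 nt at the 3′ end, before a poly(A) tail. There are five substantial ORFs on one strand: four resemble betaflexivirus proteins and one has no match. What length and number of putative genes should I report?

The fifth ORF deserves the closest look, since it has no database match. Your extraction will also recover some plant RNA and any dsRNA from fungi or other viruses, and degenerate primers will amplify all of it. To create a false gene, though, that material would have to be joined into this contig over hundreds of bases. Contaminants normally assemble separately, while a PCR chimera usually leaves a poorly supported junction. Deep, overlapping coverage throughout, with all five ORFs on one strand, makes this unlikely. Small accessory proteins in plant viruses often lack recognisable relatives, so the missing match is no reason to discard it.

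The reagents can also add bases of their own. Degenerate primers carry fixed tags, 5′ RACE adds a tail or adapter, and LA Taq can leave a terminal A. These are recognisable and come off in routine trimming. A tail can obscure a base or two if the genome starts with the same nucleotide, but that would not account for your extensions or alter the gene count. Occasional polymerase errors should be resolved by comparing the three clones.

Finally, oligo(dT) can prime within an A-rich stretch and mimic the 3′ end. That would be a concern if the contig continued past the supposed tail or the last ORF were cut short. You describe neither, and a poly(A) tail is just what a betaflexivirus relative should have.

I would report a genome of 7,100 nt excluding the poly(A) tail (7,000 + 60 + 40), with five putative genes. Describe four by their similarity to betaflexivirus proteins and the fifth as encoding a hypothetical protein of unknown function, with no detectable homologue in GenBank.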